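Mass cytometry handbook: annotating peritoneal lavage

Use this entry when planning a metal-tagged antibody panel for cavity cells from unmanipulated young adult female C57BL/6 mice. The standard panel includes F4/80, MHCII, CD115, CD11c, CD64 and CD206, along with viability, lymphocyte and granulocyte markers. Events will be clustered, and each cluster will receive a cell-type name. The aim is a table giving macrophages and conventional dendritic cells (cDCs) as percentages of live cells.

1. Reserve a channel for RELMα before staining. An F4/80-low MHCII+ cluster expressing CD115 and CD11c holds both monocyte-derived macrophages and probable cDCs, so naming it as a whole risks distorting both percentages. CD64 does not divide it, and CD206 seems to do so only in part.

2. Apply the surface antibodies, then fix and permeabilize before adding anti-RELMα, because the target is inside the cell.

3. Prepare an aliquot lacking only that antibody. This counterpart of a fluorescence-minus-one control defines the positive threshold.

4. Select live F4/80-low MHCII+ events free of T cell, B cell, neutrophil and eosinophil markers. The F4/80-high residents fall outside this selection and need no subdivision.

5. Annotate CD115+ CD11c− events as macrophages and CD115− CD11c+ events as cDCs, since surface phenotype suffices for both.

6. Divide the double-positive events at the RELMα threshold, even if the software draws them as one cluster. Annotate the positives as monocyte-derived macrophages, because their renewal relies heavily on CCR2.

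7. Absence of RELMα cannot confirm an origin, so export the remainder as a separate population named "probable cDCs."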